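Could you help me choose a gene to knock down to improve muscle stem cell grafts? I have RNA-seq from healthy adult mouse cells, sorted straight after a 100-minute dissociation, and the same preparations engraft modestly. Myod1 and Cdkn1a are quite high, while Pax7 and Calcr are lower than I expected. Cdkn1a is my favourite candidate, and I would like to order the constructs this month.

These profiles come from living cells that spent 100 minutes responding to being pulled out of muscle. Digestion activates p38 and JNK within 40 minutes, pushing cells towards activation and death. That could explain both your expression pattern and your modest grafts, and a knockdown after sorting would arrive too late to prevent it.

Before ordering, repeat the isolation with both kinases blocked. Use 10 µM SB202190 plus 2.5 µM SP600125 from mincing to the collection tube, and a tenth of each for harvest and washes. Limit digestion to two 20-minute rounds, transferring the first round's free cells to ice-cold inhibitor buffer while the fragments get fresh enzymes.

Process a DMSO control alongside. Protected cells should carry more Pax7 and Calcr and less Myod1 and Cdkn1a. Fos will be induced either way. Then reassess engraftment and choose candidates from the protected cells' profiles.

If you need to know what truly quiescent cells express, fix a separate muscle before dissociating it, because the inhibitors prevent only part of the response.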